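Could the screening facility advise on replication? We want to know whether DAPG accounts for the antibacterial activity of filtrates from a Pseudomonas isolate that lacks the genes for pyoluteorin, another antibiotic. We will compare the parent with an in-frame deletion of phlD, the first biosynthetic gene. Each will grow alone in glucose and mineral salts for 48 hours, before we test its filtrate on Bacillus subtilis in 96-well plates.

Disturbing adjacent genes is the usual worry, but your in-frame deletion is designed to avoid that.

You are also cutting a pathway at its start, which leaves later enzymes free to finish any intermediate arriving from outside. In soil, a phlD mutant can probably turn borrowed phloroglucinol into DAPG, making the antibiotic seem unimportant until a phlA deletion and feeding tests are included. That requires a supplier, however, and a pure culture in glucose and salts has none.

Your two strains will therefore do. Start with four independent cultures of each, run twofold filtrate dilutions beside medium blanks, and count each culture as one replicate. You can treat the mutant's filtrate as free of DAPG.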